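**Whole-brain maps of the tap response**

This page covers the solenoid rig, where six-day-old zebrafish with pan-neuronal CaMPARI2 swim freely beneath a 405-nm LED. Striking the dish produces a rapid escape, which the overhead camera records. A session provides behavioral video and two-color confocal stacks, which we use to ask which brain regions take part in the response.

1. **Program a 250-ms pulse to start 750 ms after the tap.** This setting matters most. Labeling is best at onsets around 500-750 ms, so hurrying to catch the calcium at 250 ms makes maps fainter and less repeatable.
2. **Validate the wait for each new line.** Other groups have had mixed success. Run roughly ten larvae apiece at 250, 500, 750 and 1,000 ms, judging preselected regions.
3. **Deliver 100 taps, 45 s apart, with light at a measured 1.1 W/cm².** Many short exposures reduce noise, and the spacing limits habituation.
4. **End control pulses just as the tap lands.** This matches light, stimulation and slow changes in behavioral state. Compare escape rates between groups, because larvae see the LED.
5. **Register the stacks and compute each region's red/green ratio, R.** Report log2(R / median control R) per fish to account for background conversion.
6. **Look for auditory and reticulospinal regions near the top.** They are your positive controls. If they are weak, confirm green expression and reconsider step 1 before increasing the light.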